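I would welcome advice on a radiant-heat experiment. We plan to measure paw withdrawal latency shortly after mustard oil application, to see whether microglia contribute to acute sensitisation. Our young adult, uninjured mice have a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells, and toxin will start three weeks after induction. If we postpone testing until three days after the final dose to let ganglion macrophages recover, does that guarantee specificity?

A rushed test on day 1 or 2 could blame microglia for effects of losing dorsal root ganglion macrophages. But no, day 3 is no guarantee. That timing rests on cell numbers, which do not establish normal function.

Pilot days 2 and 3 against toxin-only controls, staining dorsal horn and lumbar ganglia for Iba1 and paw skin for F4/80. Repeat this in the heat-tested mice. Measure latencies once peripheral counts are normal while microglia remain scarce. If those conditions never coincide, attribute any effect to the combined loss.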